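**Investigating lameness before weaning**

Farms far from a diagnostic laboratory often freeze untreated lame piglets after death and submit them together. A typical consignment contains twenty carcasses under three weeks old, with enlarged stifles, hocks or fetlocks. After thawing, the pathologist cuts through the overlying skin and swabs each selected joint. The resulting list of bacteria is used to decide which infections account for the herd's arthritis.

Skin preparation largely determines how useful that list is. Brief flaming alone can leave organisms alive in hair and folds, often making most cultures mixed. The cleaned site is therefore treated with 70% alcohol, left to dry, and flamed for 2–4 seconds with flammable supplies removed. Roughly a third of cultures may nevertheless be mixed, so an outwardly normal opposite joint is sampled first to show background growth. Isolates equally frequent in these controls carry little weight alone. Since evidence for the improvement is limited, laboratories should monitor their own proportion of mixed cultures.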